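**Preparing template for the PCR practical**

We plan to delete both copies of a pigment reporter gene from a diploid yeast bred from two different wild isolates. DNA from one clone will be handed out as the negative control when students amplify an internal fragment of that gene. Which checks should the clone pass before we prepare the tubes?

Deletion PCR reports on the target locus and misses loss of heterozygosity elsewhere on the chromosome. Such loss confounds conclusions about a null's survival or traits. This clone only supplies control DNA, and losing heterozygosity cannot restore a deleted target, so routine confirmation suffices.

1. Amplify the deletion junctions to verify the edit.
2. Confirm that the internal fragment appears in the parent but not the clone, to exclude a remaining copy.
3. Amplify another locus to show that the DNA is usable.
4. Aliquot the confirmed DNA for class, with no genome sequencing.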